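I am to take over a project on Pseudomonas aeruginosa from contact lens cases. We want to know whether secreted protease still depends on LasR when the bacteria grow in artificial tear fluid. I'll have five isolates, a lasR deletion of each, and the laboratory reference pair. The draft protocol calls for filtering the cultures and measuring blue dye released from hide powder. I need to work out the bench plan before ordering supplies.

The substrate is my main decision. If a mutant matched its parent on hide, I'd be tempted to call its protease independent of LasR. But in some backgrounds hide misses a large lasR loss that shows on either casein or elastin. That is known from engineered mutants of early cystic fibrosis isolates grown in synthetic cystic fibrosis medium. Whether it happens with lens isolates in tear fluid is an open question, and with the cause unknown I can't reason my way to an answer. Nor can the reference pair speak for my five. I'll have to test them directly.

1. I'll grow each parent beside its mutant in our tear fluid, since that is the condition we care about, and note OD600 at harvest.
2. I'll dilute the filtrates with the same medium to normalize for density, then freeze aliquots so that none is thawed twice.
3. For an inactive control, I'll heat some filtrate to 95°C for 10 minutes. A dilution series of parent filtrate will tell me whether each assay responds when activity goes down.
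4. I'll pipette 30 µL of each sample onto a 6 mm paper disk on skim milk agar. After 16 hours at 37°C, my measurement will be the width of the clear zone minus the 6 mm disk.
5. I'll put the same filtrates through the hide protocol, adding a standard Elastin-Congo Red assay if we can get the reagent.
6. On each substrate, I'll compare every mutant with its own parent.

In the report I'll say "casein-degrading" or "elastin-degrading" activity, because the first involves several enzymes and the second is mostly LasB.

If hide shows the same loss as milk, I can keep using it for that isolate in this medium. If hide is flat while clearing falls, I'll record a loss. I'm ordering skim milk agar and disks, and basing the calls on them.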